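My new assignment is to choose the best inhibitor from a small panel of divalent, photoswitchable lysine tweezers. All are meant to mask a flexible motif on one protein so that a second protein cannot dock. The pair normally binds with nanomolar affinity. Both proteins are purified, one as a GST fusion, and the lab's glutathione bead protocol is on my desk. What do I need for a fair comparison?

Above all, I need to leave out the beads. Tweezers like these can cling to glutathione Sepharose, making real blockers look inactive. I will order the motif as a fluorescent peptide and follow its anisotropy while titrating the docking protein, first with solvent alone. Then I will repeat with each tweezer fixed near 20 µM, including peptide and tweezer in the titrant to avoid dilution. The tweezer must meet the peptide first, as it may fail to break an existing complex. My score is the fold rise in fitted KD, checked across repeats.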